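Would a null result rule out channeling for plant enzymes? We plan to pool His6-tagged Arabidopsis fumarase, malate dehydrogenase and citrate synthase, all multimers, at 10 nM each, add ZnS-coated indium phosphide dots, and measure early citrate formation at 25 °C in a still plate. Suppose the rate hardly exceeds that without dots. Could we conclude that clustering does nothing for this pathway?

Best answer: You would have sampled just one way of building an assembly that may retain its history. Parts that stick quickly and rarely let go cannot sort themselves afterwards, so when each arrives probably governs where it ends up. Your three enzymes would cross-link the dots simultaneously, with nothing favouring short journeys for malate and oxaloacetate. You could underestimate the attainable flux and blame the pathway for a weakness of the preparation.

In glycolytic clusters, loading in reaction order can beat premixing, with reverse order slowest. Reports from other labs are mixed, and your enzymes need their own test.

Add fumarase to the dots, then the dehydrogenase, then the synthase, 10 minutes apart. Also try preceding each enzyme with a third of the dots, at the same spacing, which can bring a further gain. Run both in triplicate beside your pooled and dot-free preparations, unshaken, with equal enzyme concentrations and final incubations. If assembly was the limitation, the ordered versions should make citrate faster.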